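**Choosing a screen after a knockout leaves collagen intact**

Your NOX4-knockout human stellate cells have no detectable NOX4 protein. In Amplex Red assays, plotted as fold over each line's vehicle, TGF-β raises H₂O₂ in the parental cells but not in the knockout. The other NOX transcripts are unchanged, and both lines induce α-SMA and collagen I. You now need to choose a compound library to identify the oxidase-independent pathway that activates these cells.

First, replot the raw data as H₂O₂ / (mg protein × hours) for both genotypes, with and without TGF-β. Fold changes hide a raised baseline, so the pathway you want to screen for may not exist. Knockouts can lose the induced rise yet produce more basal H₂O₂ through NOX1, whose expression stays flat while the shared subunit p22phox rises.

If output is low and flat, pursuing oxidase independence is reasonable. If it is high and flat, postpone the order and do the following:

1. Profile CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes by immunoblot. Keep every detectable NOX or DUOX as a candidate.
2. Silence NOX1 transiently in the knockout, since stable double knockouts may be hard to obtain. Require both H₂O₂ and marker induction to fall.
3. Repeat with single and combined knockdowns in unedited cells and a second line.

If only combined loss blocks activation, report redundancy and redesign the screen. Findings differ between laboratories, and p22phox's causal role is unproven, so let your own measurements decide.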